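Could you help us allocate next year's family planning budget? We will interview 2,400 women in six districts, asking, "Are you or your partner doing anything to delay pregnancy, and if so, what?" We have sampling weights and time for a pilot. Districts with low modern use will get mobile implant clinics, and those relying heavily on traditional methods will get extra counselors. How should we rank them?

Women often leave modern methods out of their answers to an open question. Naming each method can add a few to roughly ten percentage points of modern use, and in some places double reports of implants and injectables. Gains vary by site, so your ranking could change.

First, follow your question by describing and asking about every method not volunteered, including long-acting ones. Do this for everyone, whether she denied use or already named something. Use the past month throughout, and store spontaneous and prompted answers separately.

Fix your classification before fieldwork, for example by treating only withdrawal and periodic abstinence as traditional. For each district, before and after prompting, calculate the weighted shares using only modern methods (M), only traditional methods (T), both (C) and neither.

With Δ meaning after minus before, the modern gain is ΔM + ΔC. The traditional gain is ΔT when each woman counts under her most effective method, and ΔT + ΔC when any use counts. Expect modern gains to lead under the first rule, while either may lead under the second. Declare which rule drives the budget, and report both. Specify percentage points, since proportional any-use gains tend to favor traditional methods with their lower baseline.

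Confirm that nonuse falls by ΔM + ΔC + ΔT. Cross-tabulate categories before and after prompting to separate newly identified users from women adding a method. Examine each method by district, and investigate large implant or injectable gains by comparing interviewers and asking for insertion or injection dates.

Findings differ between research groups, and prompting may invite overreporting, so use your pilot to see whether this holds with your wording. Finally, rank the districts on both sets of answers, and investigate any that change position before you commit the clinics.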